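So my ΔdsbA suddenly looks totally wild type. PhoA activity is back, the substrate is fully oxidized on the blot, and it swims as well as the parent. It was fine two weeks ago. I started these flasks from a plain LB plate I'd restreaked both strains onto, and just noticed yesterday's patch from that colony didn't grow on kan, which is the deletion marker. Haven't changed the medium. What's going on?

You are almost certainly growing the parent, picked up from the shared plate through a mix-up or cross-contamination. A suppressor would normally keep kanamycin resistance, and a true deletion cannot revert.

- Go back to the frozen stock and streak for single colonies on fresh LB with 25 to 50 µg/mL kanamycin, putting the parent on a separate kan plate as a negative control.
- Confirm by colony PCR on the suspect culture, the parent and a few fresh colonies. Use primers flanking dsbA, plus a cassette junction reaction if the products would be similar in size. A parental product from your flask settles it today.
- Check motility in 0.3% agar or PhoA activity before scaling up, then freeze a spare vial of the verified clone.

If the stock is mixed, purify it through two rounds of single colonies on kan. If nothing grows, test the plates with a known resistant strain, then use an older stock or remake the mutant by P1 transduction.

Set aside the mutant data from every culture started from that plate. The results from two weeks ago should stand. From now on, give each strain its own plate and start the mutant from kan.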